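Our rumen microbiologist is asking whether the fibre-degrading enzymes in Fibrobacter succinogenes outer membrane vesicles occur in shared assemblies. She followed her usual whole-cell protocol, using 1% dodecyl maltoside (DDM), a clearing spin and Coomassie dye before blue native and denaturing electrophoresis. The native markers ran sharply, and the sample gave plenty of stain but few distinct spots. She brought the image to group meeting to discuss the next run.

Most people would first spin the extract harder or pass it through a desalting column. Neither is likely to remove solubilised membrane lipid, the suspected cause of smearing in vesicle extracts. A protocol that suits whole cells can therefore leave even plentiful vesicle complexes unresolved.

The better next step is a detergent wash before the dye goes in. She can start by adding nine volumes of chilled native sample buffer with 0.5% DDM, then restoring the original volume on a 100 kDa regenerated cellulose ultrafilter. Short, cold spins near 3,000 × g with gentle mixing are suitable. Finer filters should be avoided because they trap DDM micelles. She can repeat the cycle on a portion using 0.1% DDM.

Experience with this treatment is confined to one Bacteroidetes species, so she needs an unwashed control at the same measured protein load. She should keep the fewest washes that bring spots into tight vertical columns, check whether small enzymes reach the filtrate, and watch for smaller assemblies that appear only after washing.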